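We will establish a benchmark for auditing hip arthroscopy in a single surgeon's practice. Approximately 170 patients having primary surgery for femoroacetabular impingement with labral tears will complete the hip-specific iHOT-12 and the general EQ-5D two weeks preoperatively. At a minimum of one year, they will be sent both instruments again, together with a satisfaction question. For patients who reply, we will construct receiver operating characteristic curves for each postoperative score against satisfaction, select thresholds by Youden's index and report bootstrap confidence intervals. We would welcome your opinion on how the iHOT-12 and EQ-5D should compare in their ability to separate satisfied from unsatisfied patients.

The iHOT-12 asks about hip symptoms, sport, work and hip-related concerns, which largely determine satisfaction after arthroscopy. The EQ-5D covers five broad health domains, and young, active patients often score near its ceiling despite residual hip limitations.

Responders may differ from nonresponders in age, sex or baseline severity. However, both curves come from the same patients, so selective response would have to favor one instrument specifically to reverse their ranking, which is unlikely.

Both should discriminate well above chance, with the iHOT-12 probably giving the larger area under the curve and a better Youden index. The advantage may be modest, so their bootstrap intervals could overlap at this sample size.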